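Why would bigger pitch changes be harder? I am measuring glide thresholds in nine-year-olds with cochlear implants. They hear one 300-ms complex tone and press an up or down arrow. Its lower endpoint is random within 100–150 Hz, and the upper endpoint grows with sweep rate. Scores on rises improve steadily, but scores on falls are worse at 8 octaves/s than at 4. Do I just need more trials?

More trials won't help. Your fastest falls begin very high, and listeners often press "up" for high sounds despite randomized endpoints.

Switch to odd-one-out. Play a reference, then a duplicate and a reversed version in shuffled order, all covering identical frequencies, and ask which differed. Height then has little pull.

Keep steep rates, as thresholds with implants are roughly 2.5 octaves/s. Fit rising and falling targets separately, permit large lapse rates, and take threshold where the z-transformed accuracies sum to 0.77, about 65% correct each. Stricter criteria run into children's plateaus.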